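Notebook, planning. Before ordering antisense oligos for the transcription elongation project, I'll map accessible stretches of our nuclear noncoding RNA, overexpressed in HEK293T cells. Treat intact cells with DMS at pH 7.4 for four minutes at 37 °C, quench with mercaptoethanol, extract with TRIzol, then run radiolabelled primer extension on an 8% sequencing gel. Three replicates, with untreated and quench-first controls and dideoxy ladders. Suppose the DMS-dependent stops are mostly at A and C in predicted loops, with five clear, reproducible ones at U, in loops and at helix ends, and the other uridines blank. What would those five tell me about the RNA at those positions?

DMS methylates A at N1 and C at N3 readily, whereas uridine N3 carries a proton and reacts appreciably only after losing it. With a pKa a little above 9, only a percent or two is ionised at my pH. Ordinary exposed uridines should therefore be faint or blank, and simply calling these five single-stranded would not explain why the other loop uridines show nothing.

Could I be misreading the bands? Reverse transcriptase stops one nucleotide short of a methylated base, so a reactive A or C produces a band level with its 3′ neighbour in the ladder, which could be U. Stuttering can add a second band too. But the same register puts most stops sensibly on A and C, so a general offset is unlikely. Structural pauses and nuclease cuts should appear in the untreated lane, and reaction during extraction should appear in the quench-first lane.

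The molecule itself needs more thought. It was made in human cells, so a U in my sequence need not be plain uridine. Nuclear noncoding RNAs often carry pseudouridine, which reads as U in the ladder and passes silently through untreated primer extension. Loops and helix ends are plausible places for it. It has two ionisable ring NH groups and different methylation chemistry, although methylation at N1 alone should not block the enzyme. I cannot assume that it would give these stops, but none of my controls excludes it. Ordinary uridine could also react unusually if a nearby metal ion, basic protein side chain or tertiary contact lowered its pKa.

I will read the five as chemically unusual sites, probably exposed at N3 at least some of the time, with the cause unresolved between modification and local environment. I am fairly sure they cannot be scored as ordinary accessibility signals, nor the blank uridines as paired. I will choose oligos from the A and C pattern, and run CMC primer extension for pseudouridine before making any structural claim about those positions.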